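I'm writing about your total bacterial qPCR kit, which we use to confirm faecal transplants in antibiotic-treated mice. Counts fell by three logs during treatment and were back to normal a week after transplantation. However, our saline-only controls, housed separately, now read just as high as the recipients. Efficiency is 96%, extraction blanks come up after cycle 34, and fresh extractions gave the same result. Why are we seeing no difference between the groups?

Most likely, the controls' own surviving bacteria have grown back. Total load often recovers within a week of stopping antibiotics, even while diversity remains low, and a total bacterial assay cannot distinguish that regrowth from donor organisms. Your efficiency, late blanks and repeat extractions all suggest the assay is working.

To confirm engraftment, run 16S sequencing on your existing DNA from both groups, alongside the inoculum and pretreatment samples. Successful recipients should carry donor variants that the controls lack. For a quicker answer, use targeted qPCR for one or two taxa known to be present in the donor and absent from recipients beforehand, normalised to total 16S copies.

If the controls also carry donor-specific taxa, suspect transfer on gloves or gavage needles, which can happen despite separate housing. Handle controls first, with dedicated equipment. If neither group does, the transplant probably took poorly, so allow a 48-hour antibiotic washout and give fresh slurry on three consecutive days. Pilot each donor and recipient pairing, since gavage can work in one direction between mouse colonies yet fail in the other despite good depletion.

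For your next run, keep the total assay for confirming depletion just before dosing, expressed as copies per gram of faeces, and assess composition at weeks one and three. Freeze an aliquot of every inoculum as your reference.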